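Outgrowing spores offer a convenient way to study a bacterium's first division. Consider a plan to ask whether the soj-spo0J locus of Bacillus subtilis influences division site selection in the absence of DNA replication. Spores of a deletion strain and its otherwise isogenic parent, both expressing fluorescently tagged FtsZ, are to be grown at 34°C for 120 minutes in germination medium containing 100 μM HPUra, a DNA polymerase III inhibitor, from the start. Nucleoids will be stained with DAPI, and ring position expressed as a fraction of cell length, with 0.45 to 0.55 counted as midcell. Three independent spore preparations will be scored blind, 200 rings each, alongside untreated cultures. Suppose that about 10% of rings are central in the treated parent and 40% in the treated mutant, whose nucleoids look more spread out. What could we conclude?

Loss of soj-spo0J can cause extra replication initiation, so one might wonder whether the mutant makes enough DNA to spread its nucleoid and free the cell centre. For that to happen, its forks would have to travel a substantial distance despite the drug. However, Soj and Spo0J regulate initiation through DnaA, whereas HPUra acts downstream, directly on the polymerase PolC. The dose is high and is present before replication begins, and the deletion offers no evident route to resistance. Any extra forks would stall near the origin, just as in the parent, so leakage is not a credible explanation for a fourfold difference.

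Provided the three preparations agree, we could conclude that soj-spo0J helps prevent midcell Z ring assembly when DNA synthesis is blocked. The more spread-out nucleoids fit a model in which Spo0J-dependent chromosome organisation supports nucleoid occlusion, although that link remains a correlation. Since 60% of the mutant's rings are still off-centre, the locus accounts for only part of the restriction on midcell assembly.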